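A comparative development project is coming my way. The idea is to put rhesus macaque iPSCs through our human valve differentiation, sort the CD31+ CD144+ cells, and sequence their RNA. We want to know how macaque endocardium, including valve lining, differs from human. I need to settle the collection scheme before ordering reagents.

In human valve cultures, that pool splits by LEPR and CLDN5, the respective markers of fetal endocardium and vessels, so I can't simply call it endocardium. NPR3 won't rescue me, because human fetal valve endothelium shows no detectable transcript.

For macaque, live CD144+ LEPR+ CLDN5− is an unproven but sensible starting gate. I'll pilot it with antibodies verified for the species, saving CLDN5+ cells and the pool. I'll sequence it as endocardial-enriched only if ADGRG6, ART4 and TMEM108 rise, and PDGFB, A2M and PREX2 fall, against both.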